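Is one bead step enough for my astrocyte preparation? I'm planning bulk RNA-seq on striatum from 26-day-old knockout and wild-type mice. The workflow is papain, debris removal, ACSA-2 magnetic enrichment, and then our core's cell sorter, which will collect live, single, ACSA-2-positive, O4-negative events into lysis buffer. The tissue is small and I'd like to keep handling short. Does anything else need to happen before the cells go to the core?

One bead step is enough here, because of the gates you have chosen.

The time to worry is when an ACSA-2 eluate from juvenile, myelinating mouse forebrain goes directly into a bulk library. Such eluates can hold a sizeable share of O4-positive cells, about a third on the sparse evidence available. If one genotype brings along more of them, oligodendroglial genes can appear differentially expressed. People using that workflow should stain an eluate from each group, and add anti-O4 bead depletion if intact positive cells are plentiful or unevenly distributed.

Your eluate is only the input to a fluorescence sort, and that sort rejects O4-positive events before any RNA is collected. The magnetic step just has to enrich astrocytes so that sorting goes faster. Depleting beforehand would duplicate the O4 gate, lengthen the day, and possibly cost astrocytes from an already small sample.

Bring the normal compensation and fluorescence-minus-one controls, use the same gates for both genotypes, and reanalyse a few sorted cells collected in buffer as you would for any sort. Then run the protocol as you have written it.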